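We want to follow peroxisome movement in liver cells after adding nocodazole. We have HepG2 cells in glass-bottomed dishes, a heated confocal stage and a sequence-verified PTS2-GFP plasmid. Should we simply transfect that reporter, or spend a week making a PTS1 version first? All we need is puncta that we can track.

The two labels enter peroxisomes through different receptors, so the choice matters when a line has lost one of them. The IHH hepatocyte line, for example, lacks PEX7. Its catalase looks normal, but PTS2-GFP fills the cytosol, and the stranding of its own PTS2 enzymes depresses α-oxidation and plasmalogens. There you would have nothing to track.

Your cells are HepG2, which import PTS2 proteins and are a recommended host for this reporter. A new construct would gain you nothing.

Use the plasmid you have. Allow two to three days after transfection, choose moderately bright cells with well-separated puncta, and record the same fields before and after nocodazole, with a vehicle-treated dish for comparison.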